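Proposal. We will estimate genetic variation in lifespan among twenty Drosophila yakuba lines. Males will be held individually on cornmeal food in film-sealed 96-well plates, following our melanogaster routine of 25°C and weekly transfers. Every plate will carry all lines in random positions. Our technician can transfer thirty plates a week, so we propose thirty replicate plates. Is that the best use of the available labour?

Review. Confounding of line with plate is the usual objection, but every plate carries every line.

The replicate count, however, rests on a schedule inherited from other animals and applied to twenty genotypes. Such defaults depress the scores of whichever candidates they fit worst, and replication only makes the error more precise. Microbiologists meet this when they rank bacteria for iron-chelating compounds in one medium, and miss good producers that need a different carbon source.

Here the weekly transfer is that medium. Lines that tolerate it poorly would die early, and variation in housing tolerance would be reported as variation in ageing. In melanogaster, sealed wells accumulate droplets that appear to kill some strains more readily than others. Replacing plates every 2–3 days improves their survival. Larger wells won't save the labour, since they don't help and may harm older flies. Whether D. yakuba behaves similarly needs testing.

Please budget for Monday, Wednesday and Friday transfers, which means ten plates at a time, with successive cohorts if more flies are needed. Use about 170 µL of food per well, cooled and surface-dried before sealing. Return to thirty weekly plates only if a full-length pilot of every line, comparing both schedules with vials, shows that even the most sensitive tolerates a week.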